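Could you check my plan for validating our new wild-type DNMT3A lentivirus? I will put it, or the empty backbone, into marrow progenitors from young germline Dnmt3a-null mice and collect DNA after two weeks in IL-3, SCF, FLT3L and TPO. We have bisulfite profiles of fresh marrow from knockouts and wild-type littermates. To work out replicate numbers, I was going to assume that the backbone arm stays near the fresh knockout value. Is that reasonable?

Yes, use the fresh knockout value as your expected control. That assumption fails when progenitors have working DNMT3A of their own, as R878H heterozygotes and Dnmt3b knockouts do, because such cells partly remethylate during cytokine expansion. Yours carry a germline Dnmt3a deletion, so the backbone arm should barely move and needs no allowance for spontaneous recovery.

Start by identifying hypomethylated regions in your fresh profiles. Call the knockout average M and the littermate average W. Decide on the smallest fraction of W − M that would make the virus useful, and run an ordinary power calculation on that difference with your between-mouse variance. Count each donor as one replicate.

Next, divide each donor's cells between the two viruses, harvest them together, and measure those same regions. Test the paired difference between DNMT3A and backbone, and express each sample's restoration as (sample − M)/(W − M). The backbone samples should score close to zero. Since your construct supplies the active enzyme itself, this background is well suited to showing whether it works.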